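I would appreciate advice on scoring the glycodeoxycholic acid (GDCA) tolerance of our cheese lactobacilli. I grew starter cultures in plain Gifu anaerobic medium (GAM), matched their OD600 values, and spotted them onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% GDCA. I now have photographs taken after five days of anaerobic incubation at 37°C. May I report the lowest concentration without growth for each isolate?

Serial turbidity data depend on a culture staying fluid enough to sample. On limited evidence, GAM broth with 0.1% GDCA can slowly solidify, which is why six-hour broth assays use 0.05%. Glycocholate, taurocholate and even the closely related taurodeoxycholate can be kept at 0.1%.

Your GDCA was only in agar, and you needed no liquid samples from it, so proceed as intended. Confirm growth on the bile-free plate, then report the lowest level preventing visible growth as the minimum inhibitory concentration. Score isolates growing on every plate as above 0.75%.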